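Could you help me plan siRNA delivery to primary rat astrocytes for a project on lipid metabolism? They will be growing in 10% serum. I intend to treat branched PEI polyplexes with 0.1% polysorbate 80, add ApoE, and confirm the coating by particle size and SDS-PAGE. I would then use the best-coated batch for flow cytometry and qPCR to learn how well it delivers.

The polysorbate step is what catches my eye. In serum-free glioma cultures, that treatment leaves PEI polyplex uptake no higher than that of free siRNA, despite almost normal sizing and a heavier ApoE band. The surfactant blocks uptake by itself, too. Whether this carries over to astrocytes in serum is unsettled, so let your cells choose the batch.

1. Make surfactant-free coating your starting candidate. Give the polyplexes 30 minutes to form, then one hour at room temperature with ApoE at 12.5 µg/mL.
2. Compare these with uncoated polyplexes and free labelled siRNA in your actual medium.
3. If you still want polysorbate, include it both with and without ApoE, so that you can separate their effects.
4. Quench external fluorescence with trypan blue before cytometry.
5. Measure target mRNA against a scrambled control. PEI gives no clear knockdown under the glioma conditions, coated or uncoated, so fluorescence alone is insufficient.

Discard polysorbate if it pulls uptake toward the free-siRNA signal. Adopt ApoE only if it silences your gene better than the plain polyplexes do.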